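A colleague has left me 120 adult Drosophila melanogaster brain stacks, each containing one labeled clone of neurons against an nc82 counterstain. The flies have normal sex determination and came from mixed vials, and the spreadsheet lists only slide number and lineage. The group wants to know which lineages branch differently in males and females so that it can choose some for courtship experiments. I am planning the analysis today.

Every comparison rests on knowing which brains are male. With few clones per lineage, one wrong label could hide a real difference, and judging sex from the clones would be circular. I need to use nc82 alone.

Glomerular size is the familiar cue, but I could end up with only about 85% correct. Certain protocerebral regions, which ignore traditional compartment borders, are together about 40% larger in males. Assuming similar spread in both sexes, that is roughly six standard deviations, and it shows without registration.

1. I will prepare known-sex brains for training and testing, allowing two to three days at 4°C in each of the primary and secondary antibodies for even staining.
2. Comparing single slices at equal depths, I will learn the ring around the mushroom body peduncle and the arch above the central complex. The male ring is expanded and the male arch is thicker.
3. I will add the lateral junction, where they join, and the pars intercerebralis region at the dorsal midline. Both are bigger in males.
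4. Only afterward will I consult DA1 and the medial gamma lobe tips, which are also larger in males. Female-enlarged regions are too inconsistent to deserve much weight.
5. Someone else will code the test brains for me to score blind. I expect almost no errors, but that performance is documented by just one laboratory. Repeated misses will send me back to check landmarks, dorsal damage and stain penetration.
6. I will score the 120 stacks with the clone channel off, leaving unreadable preparations unassigned.
7. With the calls fixed, I will reveal the clones and compare branching between sexes within each lineage.

My report will say that sex was inferred from anatomy. These features track sexual differentiation, so they would mislead about chromosomes in transformer mutants or females expressing male Fruitless. Neither is in this collection.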